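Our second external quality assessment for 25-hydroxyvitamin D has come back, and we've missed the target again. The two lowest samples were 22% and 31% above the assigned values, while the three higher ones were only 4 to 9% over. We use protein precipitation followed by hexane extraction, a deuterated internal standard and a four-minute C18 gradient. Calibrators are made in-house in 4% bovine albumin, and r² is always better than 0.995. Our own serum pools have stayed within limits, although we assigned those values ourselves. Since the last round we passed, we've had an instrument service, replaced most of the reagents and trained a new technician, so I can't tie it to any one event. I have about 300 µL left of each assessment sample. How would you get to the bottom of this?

My best bet is a calibration error at the low end, followed by a co-eluting interference, then carryover or contamination. Subtract the assigned values from your five results: a similar excess in nmol/L would indicate a fixed offset. Neither r² nor self-assigned pools can exclude that. Save the assessment samples until you have a fix to test.

Start with the existing data. Refit with 1/x or 1/x² weighting, without forcing zero, and compare intercepts, low calibrator accuracy and pool means with the round you passed. Low calibrators that have lost analyte make samples read high, so run a certified serum such as NIST SRM 972a against both your curve and traceable commercial serum calibrators. If only yours gives the bias, switch calibrators. That also addresses any mismatch between albumin and serum.

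If both curves read high, suspect interference. A short C18 gradient generally won't resolve 3-epi-25-hydroxyvitamin D3, which shares your transitions and can pass ion ratio checks. See whether the scheme reports epimer concentrations and excludes them from its targets. A pentafluorophenyl column with a slower methanol gradient should separate it, which you can confirm with an epimer standard. Abnormal qualifier ratios suggest another interferent, particularly with water-loss transitions. Check D2 separately too, since a spurious peak there inflates the total.

In the same run, include a reagent blank, albumin with internal standard alone, and a blank after the top calibrator. A peak in the first means tracing the contaminated reagent, in the second checking the albumin and labelled standard separately, and in the third improving the needle wash. Look at what preceded the two low samples originally.

Then reassay the assessment samples, using 100 µL if your method allows and injecting each extract under the old and corrected conditions. If the bias persists, exchange about 20 patient sera with a laboratory that resolves the epimer. Meanwhile, review patient results just above your deficiency threshold, as some may have been misclassified.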